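A hasty reader would take a transcript's bottom quality score to mean that its sequence was assembled wrongly. It may be perfect. Scoring programs distribute sequencing reads among candidates, and a longer overlapping sequence can collect them all. Whenever credit depends on a common stock, a low score may reflect the company something keeps.

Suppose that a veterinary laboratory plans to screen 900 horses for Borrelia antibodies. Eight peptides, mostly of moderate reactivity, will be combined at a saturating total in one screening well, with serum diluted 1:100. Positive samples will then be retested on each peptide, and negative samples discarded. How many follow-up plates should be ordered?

That order depends on a screen in which eight components divide one fixed area, so each may show less than it would alone. Coating sites are the reads here, and a horse's favoured peptide is the deserving sequence left short. The follow-up could look pleasingly small because reactive samples had been thrown away. Unlike a software analysis, those could not be rerun.

Human serology gives grounds for suspicion. A shared well typically reads lower than the serum's best peptide alone, even when antigen outnumbers antibody, probably because antibodies attach by one arm and wash away. Strong peptides usually retain enough signal, whereas moderate ones can lose many positives. Laboratories report conflicting results with small mixtures, and this panel needs its own check.

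Before ordering, test the same horse sera in mixed and separate wells, including weak and single-peptide reactors. Derive the mixture's cutoff from negative horses. If it retains enough positives, budget eight follow-up wells per expected screen positive, plus controls. Otherwise, validate a pool of stronger peptides or budget separate wells for all 900.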